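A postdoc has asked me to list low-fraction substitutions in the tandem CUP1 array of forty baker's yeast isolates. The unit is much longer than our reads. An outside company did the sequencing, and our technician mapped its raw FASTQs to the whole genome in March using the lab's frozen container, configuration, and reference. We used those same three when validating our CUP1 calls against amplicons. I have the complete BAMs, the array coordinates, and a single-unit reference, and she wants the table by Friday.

I should extract directly from these BAMs and run the usual analysis. My concern with outsourced repeat data would be an unfamiliar first alignment, because it decides which reads land in the array and which land elsewhere. Realigning to one unit cannot reverse those placements. Had the company mapped the reads its own way, I would return to complete FASTQs and remap everything.

But the company only sequenced them. Our technician started from raw reads and used the very pipeline we validated, so the selection is already the one our checks covered. Repeating her work would just spend computing time.

Today I will pull reads within the strict array boundaries, keeping multimappers because the copies are nearly identical. Then I will realign them to the single unit and call with our established settings. I will also align the reference copies to each other and flag positions where they differ as possible artifacts.

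Friday's table will give the isolate, position, depth, and variant fraction. I will cite our own CUP1 validation for accuracy and explain that the calls do not identify which copy is altered.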